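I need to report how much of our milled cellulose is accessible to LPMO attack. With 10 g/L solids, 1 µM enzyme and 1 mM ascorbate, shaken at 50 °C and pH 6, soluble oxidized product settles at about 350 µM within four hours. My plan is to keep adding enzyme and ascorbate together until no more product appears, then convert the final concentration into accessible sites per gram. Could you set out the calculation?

Dividing micromolar product by grams of cellulose per liter gives µmol/g, currently 35. That reflects accessibility only if substrate is what runs out. Your product accounts for about a third of the ascorbate, so the enzyme may have failed with both reductant and sites to spare. Repeatedly adding ascorbate could then suppress each new enzyme dose, probably through peroxide damage, making the cellulose look less accessible than it is.

First distribute stalled slurry among five tubes. Using your starting doses, supply enzyme, ascorbate, both, cellulose with ascorbate, or nothing. Incubate for about 20 hours, filter, digest with endoglucanase and compare oxidized dimers plus trimers after correcting for dilution.

Any real gain from enzyme alone shows that accessible sites remained. Continue with enzyme only, unless adding ascorbate alongside it yields more. The penalty is known for few enzymes, and reductant will eventually become limiting, so recheck at each plateau.

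Finally, include oxidized sites retained on the solid, and report the total as a lower bound until you have demonstrated substrate limitation.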